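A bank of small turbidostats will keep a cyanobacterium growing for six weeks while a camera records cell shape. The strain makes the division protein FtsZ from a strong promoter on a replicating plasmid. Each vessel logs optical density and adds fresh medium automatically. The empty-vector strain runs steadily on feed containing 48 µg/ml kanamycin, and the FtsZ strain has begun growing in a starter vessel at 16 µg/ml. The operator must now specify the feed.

**1. Why might neither concentration last six weeks?**

Too much FtsZ harms cells, and stronger selection probably enriches those with more plasmid copies. The sustainable level may be only a tenth of the control's, around 5 µg/ml. A starter can grow at roughly four times the sustainable level and lyse after further dilution and regrowth.

**2. How should the operator choose the feed?**

Hold a reserve near 3 µg/ml, and run vessels at 48, 24, 12, 6, 3 and 1.5 µg/ml for as many generations as several flask subcultures would take. Centrifuge outflow samples regularly, and reject any feed that gives blue or pink supernatant, the sign of lysis. Choose one that supports steady growth with the plasmid retained. The rough ratios come from sparse observations in one species, so let the vessels decide.

**3. How can she tell that such weak selection suffices?**

She should immunoblot for FtsZ against the empty-vector strain on identical feed, and test plasmid-free cells at each level. If they survive her chosen dose, she should restart from early passages and verify the plasmid frequently, keeping the dose low.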